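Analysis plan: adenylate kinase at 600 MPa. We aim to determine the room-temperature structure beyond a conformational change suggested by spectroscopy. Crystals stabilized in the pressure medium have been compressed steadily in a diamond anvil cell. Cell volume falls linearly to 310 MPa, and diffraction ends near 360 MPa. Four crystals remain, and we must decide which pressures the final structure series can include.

Reporting 360 MPa as the limit could badly understate the usable range, because steady compression may leave mixed conformers that disorder the lattice. We will therefore hold a fresh crystal near 240 MPa, well below failure, for 12–16 hours, keeping it even if diffraction weakens. We will then recheck pressure, climb to 600 MPa, and collect once pressure and cell dimensions settle. Slow crossing and waiting at the target are unproven substitutes. Evidence for the hold itself is narrow, so we will judge it by whether diffraction survives beyond 360 MPa.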